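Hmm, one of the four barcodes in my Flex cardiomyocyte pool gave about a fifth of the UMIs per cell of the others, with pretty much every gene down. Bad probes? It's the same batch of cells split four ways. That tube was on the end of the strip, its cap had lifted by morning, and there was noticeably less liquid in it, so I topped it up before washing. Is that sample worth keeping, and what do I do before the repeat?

Evaporation is much likelier than bad probes. Losing volume overnight concentrates the hybridization mix, and topping up afterward can't undo that.

I'd drop that sample from quantitative comparisons, since you have three good splits of the same cells. At most, use it for broad cell identity. Check that the other three agree, in which case you may not need a repeat.

If you do repeat, use fresh, firmly seated caps, a heated lid that presses evenly, and empty strips on either side to balance it. Keep samples off the end positions, and try an overnight water run at 42°C first, weighing before and after. Reuse that barcode in a middle position, and suspect its probes only if it's still low with no volume lost.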